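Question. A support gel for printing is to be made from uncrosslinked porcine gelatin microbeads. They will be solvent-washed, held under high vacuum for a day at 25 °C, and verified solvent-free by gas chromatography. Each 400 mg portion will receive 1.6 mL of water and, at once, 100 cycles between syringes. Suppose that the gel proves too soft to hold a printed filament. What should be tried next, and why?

Model answer. Leftover solvent is the natural suspect, but the chromatography excludes it.

More telling is that mechanical work begins as soon as powder touches liquid. If earlier treatment has made a powder reluctant to wet, a fixed dose of work may end before the material can respond fully.

Here the treatment is evacuation, and the work is shear, much of which probably falls on beads too dry to adhere. Blaming the concentration would lead to needless reformulation.

Unheated high vacuum slows the hydration of gelatin beads and hence their gelling, so try resting them in the water for 60 minutes first. Compare three rested portions with three mixed immediately, keeping cycles, trapped air and bead size constant. If stiffness recovers, hydration was limiting, and the rest should stay. For support gel needed on demand, air-dry future beads for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity.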